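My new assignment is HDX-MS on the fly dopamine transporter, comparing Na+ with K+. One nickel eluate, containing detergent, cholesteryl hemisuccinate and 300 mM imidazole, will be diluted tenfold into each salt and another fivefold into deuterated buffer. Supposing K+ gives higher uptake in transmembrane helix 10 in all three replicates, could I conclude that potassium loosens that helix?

The design changes one thing against a background left over from purification. But a constant background can have a changing effect: if only one state is sensitive to it, its influence looks like part of the switch, and every replicate repeats the error.

My background includes imidazole, at 30 mM and later 6 mM. In the related serotonin transporter it increases exchange in K+, helix 10 included, but not appreciably in Na+. Nobody knows why, so for the fly protein I can only suspect that I'd overstate the loosening.

Matching the carryover therefore wouldn't justify the conclusion. I could report the increase and the residual concentration, with the cause left open. To go further, I'll exchange the protein into each buffer by size exclusion, with detergent and lipid unchanged, and check ligand binding. Then I'll label in each ion with and without imidazole restored to those levels at matched pH. Potassium can claim whatever increase survives without it.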